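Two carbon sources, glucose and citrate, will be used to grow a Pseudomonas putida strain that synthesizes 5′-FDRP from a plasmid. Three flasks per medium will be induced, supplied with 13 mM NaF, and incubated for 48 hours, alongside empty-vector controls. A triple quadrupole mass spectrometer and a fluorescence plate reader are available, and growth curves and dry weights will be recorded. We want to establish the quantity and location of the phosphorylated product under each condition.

Save and assay the cell-free medium at every harvest, since it probably contains most of the 5′-FDRP. Neither a negative charge nor a healthy growth curve guarantees retention, because fluoride can make membranes permeable without visibly slowing the culture. Cell extracts alone could confuse a difference in release with a difference in synthesis.

Harvest just before fluoride addition and roughly 2, 24, and 48 hours later. Build a submicromolar calibration curve in each spent medium. Retain the washes, and determine recovery by spiking every fraction before workup.

Convert readings to amounts in medium (M), wash (W), and pellet (P) using concentration × volume ÷ recovery, on a common culture volume. Report M + W + P per unit dry weight and the share M/(M + W + P). Where P falls below quantification, use that limit and label the share a lower bound.

After one day, read propidium iodide fluorescence per optical density in both strains with NaF, equal NaCl, or neither. The exit route and the effect of carbon source are uncertain, so estimate each condition's share independently.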